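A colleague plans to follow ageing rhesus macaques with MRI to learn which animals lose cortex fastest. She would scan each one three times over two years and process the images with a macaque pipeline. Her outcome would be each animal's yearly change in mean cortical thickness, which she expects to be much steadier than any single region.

Don't count on that advantage. In healthy older humans measured with longitudinal FreeSurfer, change in mean thickness is at best slightly more reliable than a typical region's, and good reliability takes six to eight years. For macaques, calculate it from matching data as S/(S + E/T). S is the variance of long-term slopes in percent per year, E is half the variance of percentage differences between separate-day rescans, and T sums the squared deviations of scan years from their mean. Pick the measure the biology calls for, and lengthen follow-up until it reaches about 0.7.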